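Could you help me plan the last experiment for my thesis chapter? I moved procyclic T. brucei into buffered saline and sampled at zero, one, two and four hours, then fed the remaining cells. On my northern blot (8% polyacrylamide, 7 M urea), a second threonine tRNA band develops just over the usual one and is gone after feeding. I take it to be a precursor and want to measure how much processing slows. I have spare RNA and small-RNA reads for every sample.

A tRNA can lose nucleotides and still run higher on a urea gel. In exactly your system, threonine tRNA stripped of its three-nucleotide CCA tail sits just above the mature band, for reasons that remain unsettled. Your apparent precursor may well be trimmed tRNA, so identify its end before measuring processing.

First, deacylate some four-hour RNA and incubate it with CCA-adding enzyme, CTP and ATP. Run it next to untreated RNA and a deacylated, no-enzyme aliquot. If the upper band drops to the mature position only with enzyme, it lacked its tail. If deacylation alone removes it, it was charged tRNA.

Next, reprobe the membrane for the leader and trailer. A true precursor should hybridize to at least one, whereas trimmed tRNA will not.

Then sort your reads into complete, partial and missing tails, remembering that the genomic reference lacks the tail. Look for tailless reads rising and falling with the band, without expecting identical percentages.

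If repair, reads and timing agree, plot upper / (upper + lower) as the trimmed fraction, and frame the chapter around tail loss.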